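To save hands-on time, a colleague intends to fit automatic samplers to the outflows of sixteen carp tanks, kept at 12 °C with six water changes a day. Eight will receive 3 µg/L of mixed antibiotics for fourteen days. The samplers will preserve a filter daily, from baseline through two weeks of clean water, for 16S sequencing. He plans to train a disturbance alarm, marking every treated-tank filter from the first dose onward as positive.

Taking labels from the pump schedule is customary, but it overstates how long the water is detectably disturbed. At this dose the shift can need two weeks to become clear. Treatment explains around 40% of variation by then, and only about a third as much after a week of washout. Daily sampling will therefore supply many positives that resemble controls, which could teach the alarm to fire on untreated water.

I recommend these steps.

1. Reserve three tanks per group for testing, and set all rules on the other five per group.
2. Sequence baseline and days 7, 14 and 21 first, and freeze the other filters.
3. Equalise read depth and calculate Bray–Curtis dissimilarities. Within each date, compare treated-to-control distances with control-to-control distances. This comparison matters most.
4. Run PERMANOVA for each date, permuting whole tanks. With ten tanks, chance alone gives an average R² of 1/(10−1), about 0.11.
5. Identify the taxa depleted on day 14 and follow them against same-day controls. Some can stay low after the overall difference fades.

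The labels to try depend on what he finds. If day-14 water clearly diverges, it supplies the positives. If day-7 water overlaps the controls, it stays uncertain and out of training. If washout water retains excess divergence or depleted taxa, he should call it "recovering". If it lies within the control range on both counts, he should call it "no detectable disturbance". Exposure history goes in a separate column.

Finally, he should train one alarm with each labelling scheme, match their end-of-exposure sensitivity on the reserved tanks, and count false alarms in untreated water. If divergence labels do better, he should adopt them. If the schemes tie, he should keep the simple set of confirmed day-14 positives and their controls.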